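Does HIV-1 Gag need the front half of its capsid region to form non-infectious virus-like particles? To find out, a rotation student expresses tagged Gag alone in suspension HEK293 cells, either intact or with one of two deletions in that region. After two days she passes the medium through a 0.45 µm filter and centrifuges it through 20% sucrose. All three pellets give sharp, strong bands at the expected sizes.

Start from what produces a band. Gag must leave the cell, pass the filter and cross the sucrose. Shells meet these conditions, but aggregates on small membrane fragments could too. Therefore:

Pellet signal = Gag in particles + Gag in other pelletable material.

The gel reports only the sum, which can be large even when the first term is zero. Shed membrane is the likely but unproven source of the second term. Evidence for this false positive is limited and its frequency unknown, so each mutant must be checked.

1. Both terms may depend on expression context. Run intact Gag and empty vector beside the mutants in the intended cells, without assuming that proviral results transfer.

2. The sum also depends on expression level. Detect pellets and lysates identically and compute 100 × (mutant pellet/lysate) / (intact pellet/lysate). This is release of pelletable Gag, and it still contains both terms.

3. The terms differ in structure, so the essential measurement is electron microscopy. Fix cells at harvest, near 48 hours, including those with normal release. Survey thin sections of plasma membrane, cytoplasm and extracellular space from independent transfections. Intact Gag should form dense spheres about 100 nm wide.

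4. Combine the observations. A band plus spherical buds and free particles supports assembly, while a band plus only broad, dense patches suggests defective assembly. Little signal with tethered or internal particles suggests failed scission or targeting, respectively. Expression with neither band nor structures suggests early failure.

5. Sections sample little material, so resolve disagreements by imaging the pellet. Both terms could be protease-protected and myristoylation-dependent, so those tests cannot separate them.

It follows that her bands establish pelletable release and leave particle formation undetermined. Finding only aberrant structures would show that the region is needed for recognizable particles under these conditions, although misfolding could explain this as readily as lost contacts.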